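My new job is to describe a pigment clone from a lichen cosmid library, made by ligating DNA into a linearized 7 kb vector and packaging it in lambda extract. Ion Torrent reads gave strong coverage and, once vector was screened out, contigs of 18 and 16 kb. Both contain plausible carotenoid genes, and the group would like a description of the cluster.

I cannot call this a cluster yet. Cosmids, like fosmids, can carry two inserts alternating with two whole backbones, which short reads merge and screening discards. That would make 48 kb here, so the respectable insert total excludes nothing. These genes might even belong to different lichen partners. I will restreak, assemble long reads without removing vector, and look for molecules spanning each backbone into unique DNA on either side. A digest cutting only once per backbone should confirm the count. Only a join free of vector would justify describing the contigs together.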